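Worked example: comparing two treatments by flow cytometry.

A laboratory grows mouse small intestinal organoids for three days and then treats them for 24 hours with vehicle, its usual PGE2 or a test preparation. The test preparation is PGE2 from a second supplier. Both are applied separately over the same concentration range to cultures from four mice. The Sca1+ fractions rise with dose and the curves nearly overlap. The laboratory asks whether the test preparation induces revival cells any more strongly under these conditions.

A hasty verdict would reject this comparison because treatment began on Day 3, and would waste a sound experiment. That objection applies when a compound is tested for its ability to enhance PGE2. Such a compound may depend on the spontaneous YAP activity of roughly the first 72 hours, and can fail afterward even though the PGE2 control succeeds. It should be tested from Day 1.

Here, both preparations are PGE2 itself, which induces Sca1 in established cultures, although less strongly than in young ones. The rising curves show that the response of interest is present.

The ordinary analysis therefore applies. Gate on live single cells, and subtract each mouse's age-matched vehicle percentage from its treated values. Fit a concentration-response curve for each preparation, and compare log EC50 and maximum response, paired by mouse. Report the differences with confidence intervals. If those intervals fall within the laboratory's preset acceptance limits, the preparations perform equivalently in this assay, and no earlier treatment is required.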